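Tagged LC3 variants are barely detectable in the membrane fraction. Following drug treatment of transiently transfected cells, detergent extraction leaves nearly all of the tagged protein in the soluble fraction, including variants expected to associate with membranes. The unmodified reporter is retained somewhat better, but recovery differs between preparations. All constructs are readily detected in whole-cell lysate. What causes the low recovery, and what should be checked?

Most likely, the detergent is extracting the membrane-bound LC3. Lipidated LC3 dissolves in Triton X-100 or NP-40, so those pellets mainly report aggregates and other insoluble material. I'd check these causes in order:

1. The extraction is too harsh. Homogenize without detergent, clear nuclei at 800 g, then spin at 100,000 g for 45 to 60 minutes. Alternatively, titrate digitonin around 25 to 50 µg/mL for five minutes on ice. Keep cell number, volume and timing constant to reduce variability.

2. Overexpression is swamping a small bound pool. Use less DNA or a low-expressing stable line.

3. The variants bind weakly or aren't lipidated. Protein-bound LC3 can wash off within minutes. Image live cells first, and try 1 mM DSP crosslinking if the signal disappears on extraction. Confirm that the tag is N-terminal, since ATG4 removes C-terminal tags. If a nonlipidatable variant you expected to bind is diffuse even in live cells, retest it beside wild type in ATG5 knockouts, since endogenous lipidated LC3 might outcompete it.

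4. The drug response is weak. Include 50 µM chloroquine for four hours as a positive control.

The quickest test is to blot equal cell equivalents of input, supernatant and every pellet for the tag, endogenous LC3, LAMP1 and GAPDH. Soluble LC3-II or LAMP1 implicates the extraction. If both pellet properly, look to expression or the variants, and quantify recruitment by live imaging if binding won't survive fractionation.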